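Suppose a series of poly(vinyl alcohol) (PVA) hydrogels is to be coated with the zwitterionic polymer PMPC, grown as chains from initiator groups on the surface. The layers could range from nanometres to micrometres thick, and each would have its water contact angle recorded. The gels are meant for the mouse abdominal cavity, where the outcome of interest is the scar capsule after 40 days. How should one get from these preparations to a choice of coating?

A contact angle records how water spreads, whereas a capsule records weeks of host response, and for PMPC on PVA in the mouse abdomen the two rank coatings differently. A micrometre layer wets perfectly and gives capsules several times thicker than bare gel does. A nanometre layer wets almost like bare gel and prevents encapsulation at 40 days.

It follows that minimising the angle selects the worst implant, and that the quantity to control is chain length. Free initiator starts extra chains in solution, which share the monomer with the tethered ones. When surface initiator is comparatively scarce:

nominal repeat units ≈ [monomer] / [free initiator].

Thus 500 mM monomer with 50 mM 2-hydroxyethyl 2-bromoisobutyrate gives about ten units, a serviceable length rather than a demonstrated optimum.

Since this layer scarcely changes wetting, its presence must be shown chemically, for example by surface phosphorus. Since a coating can make scarring worse, the reference must be uncoated gel, with initiator-only gel to account for the priming chemistry.

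Therefore graft short, implant all three for about 40 days, and retain the coating only if capsule frequency and thickness improve on bare gel.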